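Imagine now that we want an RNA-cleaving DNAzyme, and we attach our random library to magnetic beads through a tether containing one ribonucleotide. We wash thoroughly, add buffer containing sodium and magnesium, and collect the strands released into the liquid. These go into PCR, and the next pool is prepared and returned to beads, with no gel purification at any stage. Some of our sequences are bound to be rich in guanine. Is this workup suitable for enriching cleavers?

Remember when such sequences cause trouble. In a salty loading sample, some fold within minutes of cooling and run alongside cleavage product on a 7 M urea gel. Excise that band each round and they can take over, which is why gel selections need desalting, five minutes at 90 °C and immediate loading. But ask what earns a strand its place in our next round. It has to leave the bead. We never choose anything by mobility, so running fast would gain it nothing. We keep our workup and amplify the released strands.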